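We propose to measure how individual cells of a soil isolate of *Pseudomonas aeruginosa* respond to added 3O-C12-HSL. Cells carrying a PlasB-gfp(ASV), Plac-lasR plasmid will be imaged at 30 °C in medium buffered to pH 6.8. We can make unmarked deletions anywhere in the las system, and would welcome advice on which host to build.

Hydrolysis of the signal is the familiar concern, but your buffer avoids the alkalinity that speeds it. I would look harder at the temptation to let an imported part replace a native one. A gene is useful only if its new host expresses it, and promoters don't always travel well. If you delete lasR because the plasmid carries a copy, the whole readout rests on Plac, and a responsive isolate could appear deaf.

In *P. aeruginosa* this cassette can supply no detectable LasR activity, probably through weak transcription. Experience differs between labs, so test it. Build ΔlasI with chromosomal lasR intact, and accept a lasR deletion only if it responds alongside that host after six hours with 1 µM signal, against solvent controls.

Calibrate the rest locally too. GFP(ASV) can have a half-life near six hours here, so image for at least that long. Since 1 µM may not saturate, pilot log-spaced doses from 1 nM to at least 10 µM, confirm a plateau, and then sample closely around the midpoint.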